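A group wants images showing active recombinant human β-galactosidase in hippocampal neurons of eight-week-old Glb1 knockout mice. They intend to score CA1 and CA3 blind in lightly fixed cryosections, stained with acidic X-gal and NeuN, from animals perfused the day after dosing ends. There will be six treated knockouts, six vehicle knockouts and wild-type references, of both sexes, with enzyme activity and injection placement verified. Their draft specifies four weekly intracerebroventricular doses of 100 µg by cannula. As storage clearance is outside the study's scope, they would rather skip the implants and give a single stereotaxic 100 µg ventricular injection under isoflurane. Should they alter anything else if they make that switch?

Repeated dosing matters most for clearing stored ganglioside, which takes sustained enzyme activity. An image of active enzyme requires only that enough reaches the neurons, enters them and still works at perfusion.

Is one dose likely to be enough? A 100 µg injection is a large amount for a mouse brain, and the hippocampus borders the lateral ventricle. The amount seems plausible, but will it have had time to arrive? In the draft, three of the four doses had more than a week in which to reach neurons. After the switch, the whole signal must come from enzyme injected the previous day. Next-day perfusion now rests on an assumption about speed that the original design never needed, and general principles cannot tell me whether it holds.

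Here I have to rely on experimental findings on this enzyme, which are sparse. A single dose can give mostly perivascular staining at 24 hours, with hippocampal neurons becoming visible at around 48. Slow passage through tissue is one possible explanation. Neither vehicle nor wild-type sections would distinguish such a delay from failed uptake, while an enzyme that lasts for days in lysosomes should lose little from the wait.

The group should use the single 100 µg injection and postpone perfusion to 48 hours in both knockout groups. They should examine two treated brains before injecting the rest, and extend the interval to three or four days if staining is still confined to vessels.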